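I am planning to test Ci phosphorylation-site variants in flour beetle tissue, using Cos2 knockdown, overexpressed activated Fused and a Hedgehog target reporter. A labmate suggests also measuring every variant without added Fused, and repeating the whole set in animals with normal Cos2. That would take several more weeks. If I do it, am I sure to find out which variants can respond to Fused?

Best answer: Most people would first try the knockdown alone and discard whatever stays dim. That can misclassify variants. In Drosophila wing disc clones lacking Cos2, membrane-tethered Fused can stimulate wild-type Ci while leaving responsive site mutants unchanged or less active. The cause of the decrease is unknown, and in beetles it is a possibility to check.

No, the extra groups are not sure to settle it, although you should include them. Even a fly variant that barely responds in clones can be substantially activated by Fused at the normal anterior-posterior border.

Run wild type and each variant with and without added Fused in both backgrounds, comparing each with its own baseline. Measure full-length Ci to check abundance. Also examine a natural Hedgehog-responding boundary with and without Fused kinase activity, remembering that a boundary can hide partial defects.

If wild type and the variant both rise after knockdown, use that assay. If only wild type rises, judge the variant with Cos2 present and at the natural boundary.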